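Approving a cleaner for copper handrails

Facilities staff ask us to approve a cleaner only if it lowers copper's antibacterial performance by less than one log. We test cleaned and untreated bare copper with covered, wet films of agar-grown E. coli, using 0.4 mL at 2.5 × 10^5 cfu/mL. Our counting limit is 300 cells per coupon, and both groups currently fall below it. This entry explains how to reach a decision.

1. Withhold approval for now. Both reductions exceed about 2.5 logs, but they could still differ by more than one.

2. Raise the inoculum to 10^9 cfu/mL, which extends the range to about six logs. Survivors should follow density × volume × 10^(−R), because the log reduction R on bare copper is roughly steady from 10^5 to 10^9 cfu/mL. Copper-binding estimates greatly overstate the protection.

3. Keep agar pre-culture, 1/500 nutrient broth and one contact time throughout. Growth method and time outweigh density, and cells from liquid culture survive better.

4. Include low and intermediate densities on both surfaces, with three independent cultures, and check R for a trend. The supporting evidence is small, other laboratories' findings are mixed, and cleaner residue could restrict the copper supply. Shorten all exposures equally if counts remain too low.

5. Calculate R = log10(inert control count / copper count) within each run, because separate runs can differ by a log.

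6. Approve if the upper confidence limit for untreated R minus cleaned R is below one. Record the nonstandard inoculum.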